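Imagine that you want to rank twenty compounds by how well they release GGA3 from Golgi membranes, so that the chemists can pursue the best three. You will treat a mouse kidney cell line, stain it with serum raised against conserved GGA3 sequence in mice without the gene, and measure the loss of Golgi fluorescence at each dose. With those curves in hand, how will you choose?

Fluorescence reports whatever the serum binds. On blots, this kind of serum binds GGA1 too, despite coming from mice that make GGA1. If that carries over to fixed cells, which you must test, and your line has little GGA3, you could be ranking compounds on the wrong protein. So blot this very line for all the GGAs, beside brain and purified standards. Then stain matched GGA3-null cells, confirming that their paralog levels are unchanged. If the Golgi signal disappears, rank your curves. If it stays, send the chemists no GGA3 ranking yet.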